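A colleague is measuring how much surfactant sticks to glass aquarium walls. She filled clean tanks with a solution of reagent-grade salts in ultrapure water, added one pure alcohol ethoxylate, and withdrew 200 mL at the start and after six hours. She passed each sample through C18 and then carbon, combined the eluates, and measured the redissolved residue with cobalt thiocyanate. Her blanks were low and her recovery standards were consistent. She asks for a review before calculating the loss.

Her approach is sound, and she can use the combined extracts.

Combining eluates causes trouble when a sample contains several surfactant classes and is read with dyes. Anionics, recovered mainly on C18, mask the cationics recovered mainly on carbon, and cationics inflate the cobalt thiocyanate response. Natural seawater therefore calls for separate assays on each extract. Her tanks, however, contain only salts and one nonionic surfactant. There are no interfering classes for the cartridges to separate. Both collect the same ethoxylate, so pooling simply gathers more of it into one measurement.

She should proceed as usual:

1. Pass each filtered sample through C18, collect the flow-through, and load it onto carbon.
2. Elute each cartridge with 8 mL of acetonitrile and combine the eluates.
3. Dry under nitrogen and redissolve in a measured volume V of ultrapure water, about 4 mL.
4. Assay 1.5 mL, or whatever volume her calibration uses, against standards of the same ethoxylate.
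5. Calculate C = D × (A − A_blank)/m. Here A is the absorbance, m is the calibration slope, and D is any dilution beyond that of the standards. The blank should be surfactant-free salt solution taken through both cartridges and pooled in the same way.
6. Calculate the tank concentration as C × V/200 mL.
7. Find the fraction lost as 1 − (final concentration/initial concentration), and report the spread among tanks.

Extraction will probably be incomplete, so she should report the recovery of her own standards. A constant proportional recovery cancels in the fraction lost, provided it holds at both the starting and final concentrations. She should also confirm that there is no breakthrough if she increases the sample volume. Attributing the loss to the walls requires the usual check that the surfactant has not degraded, but nothing here calls for separate extracts.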